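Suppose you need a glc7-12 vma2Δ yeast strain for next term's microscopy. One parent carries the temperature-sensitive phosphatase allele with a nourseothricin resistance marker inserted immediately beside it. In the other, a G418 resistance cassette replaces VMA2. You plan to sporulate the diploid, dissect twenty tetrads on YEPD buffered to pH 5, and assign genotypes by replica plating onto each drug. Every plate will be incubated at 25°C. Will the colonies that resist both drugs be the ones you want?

Think about where the pattern on those plates comes from. Meiosis sends each marked locus into two of the four spores. Each surviving spore forms a colony, and that colony grows on a drug if it inherited the matching cassette. One cassette is the VMA2 deletion itself, and the other lies so close to glc7-12 that recombination will rarely separate them.

Now, this allele and this medium can mislead you. On pH 5 YEPD, glc7-12 grows at 37°C, a temperature that normally stops it. If you identified its carriers by their failure in the warm incubator, you could call mutant spores wild type. Before scoring that way, you would have to compare the mutant with wild type on buffered and unbuffered plates at both temperatures.

But look at what our cross asks of the cells. They germinate at 25°C, and they reveal their genotypes through drug resistance at 25°C. Neither recovery nor scoring requires anything to fail at 37°C, so suppression cannot change a single call. The buffer simply helps the spores that lack a working V-ATPase.

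So you work in the ordinary way. Digest the ascus walls, set out the four spores of each tetrad in a row, and let them grow, allowing time for the small colonies. Replica plate onto the two drugs separately, with both parents included to show that each selection works. Check that each resistance segregates two to two in complete tetrads. A colony resistant to neither drug is wild type, one resistant only to nourseothricin is glc7-12, and one resistant only to G418 is vma2Δ. Resistance to both identifies the double mutant.

Go ahead with the dissection as planned, then pick doubly resistant colonies from several different tetrads, streak them on pH 5 YEPD at 25°C, and freeze them.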